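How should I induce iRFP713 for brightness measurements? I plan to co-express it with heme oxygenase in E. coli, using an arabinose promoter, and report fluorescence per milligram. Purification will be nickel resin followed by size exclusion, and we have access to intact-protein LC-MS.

Contaminants inflating the protein assay are the usual worry, but your two columns should deal with those. I'd think more about having a dial that speeds up just one part of making the product. Turn such a dial too far and useful output can drop. Detergent meant to free nuclei from frozen shrimp digestive gland can leave fewer usable ones, probably by attacking those that thawing has already released.

Your dial is arabinose, and the risk is chains without biliverdin, which add mass and make the protein seem dim. In smURFP, another biliverdin binder, loading follows expression level, with no cap at one per dimer: about a fifth of chains at 0.02%, and most at 0.002%. Chromophore supply is probably limiting.

For your protein that is only a suspicion, so try both doses. Under denaturing LC-MS, find the covalently loaded peak about 583 Da above the empty one, calculate holo/(apo + holo), and choose by occupancy as well as yield. If empty chains remain, try tenfold excess biliverdin on the better batch, repurify and measure again.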